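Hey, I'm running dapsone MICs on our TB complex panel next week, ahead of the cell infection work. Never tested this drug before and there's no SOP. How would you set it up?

I'd use broth microdilution with a light inoculum, since heavy inocula make antifolate endpoints trail.

1. Dissolve dapsone at 12.8 mg/mL in DMSO and freeze aliquots protected from light. Test twofold dilutions from 64 to 0.125 µg/mL, with 0.5% DMSO throughout.
2. Use 7H9 with 10% OADC and 0.2% glycerol, at 200 µL per well in U-bottom plates. Substitute pyruvate for glycerol for M. bovis and M. africanum. Keep to one OADC lot and omit Tween, which can shift MICs.
3. Inoculate at about 100,000 CFU/mL final under your usual BSL-3 procedures, and confirm by plating.
4. Include sterile wells, solvent controls, a 1:100 inoculum control and H37Rv, with sulfamethoxazole as a comparator. An extra dapsone row with 1 µg/mL PABA should show a higher MIC, supporting on-target activity.
5. Incubate at 37°C and read once the 1:100 control grows, usually at 7 to 14 days, or up to 21 for slow strains. Record both roughly 80% and complete inhibition, using duplicates on two separate days.

If pellets are hard to score, use resazurin, or 7H10 agar dilution for badly clumping strains. Report MIC values only, as there is no established TB breakpoint.

Unlike 7H9, host cells appear to supply vitamin B12. In strains with defective MetH methionine synthase, such as CDC1551, B12 represses the backup MetE, stalling folate recycling and lowering sulfonamide MICs. Dapsone may behave similarly, so add rows with B12 (initially 1 µM) and B12 plus 1 mM methionine to check for simple starvation. Give each drug-free controls, and compare with MetH-intact H37Rv.

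Before the infection work, note that RPMI contains 1 µg/mL PABA, which can mask dapsone activity, so pilot a PABA-free medium such as DMEM, keeping 10% serum for B12.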